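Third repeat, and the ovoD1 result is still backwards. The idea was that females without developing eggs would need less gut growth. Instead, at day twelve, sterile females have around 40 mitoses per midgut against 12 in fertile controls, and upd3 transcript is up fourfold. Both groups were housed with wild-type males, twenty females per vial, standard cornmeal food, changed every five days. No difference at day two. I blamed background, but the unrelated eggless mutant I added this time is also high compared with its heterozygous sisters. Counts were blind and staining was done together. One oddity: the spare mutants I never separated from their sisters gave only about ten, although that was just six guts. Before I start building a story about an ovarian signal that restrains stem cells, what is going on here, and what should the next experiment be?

My best bet is that the difference comes from the vials. Food without larvae can grow a sticky microbial film despite standard preservatives, probably because nothing churns the surface. Five days allows time for that, and the resulting gut stress could induce upd3 and mitoses. That would explain two unrelated steriles, the delayed onset, and the normal counts in mutants living with fertile sisters, although six guts is only a hint.

Repeat that accident deliberately. Keep sterile and fertile females separately with five-day changes, separately with daily changes, and mixed ten plus ten with five-day changes. Keep male numbers equal, use at least three vials per condition, and score about twenty guts per genotype in each at day twelve, treating vials as replicates. The ovaries will identify the mixed females. Inspect the spent food for a glossy film at every change, and plate homogenates of surface-sterilised flies on MRS and mannitol agar to compare bacterial loads.

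If daily changes and cohousing both lower mitoses and upd3, the effect is environmental. Adding larvae to sterile vials would then test their role, and antibiotics would test the bacteria. If counts stay high in shared vials and in germ-free flies, an ovarian signal becomes worth pursuing.

For your original growth question, change food daily and measure midgut size as well as mitoses about three days after mating. If film still appears, try doubling Nipagin for all groups, for example from 1.5 to 3 g/L. That is only a starting dose and can itself alter the microbiota, so check that surfaces stay clean and that survival and the controls' egg laying remain normal.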